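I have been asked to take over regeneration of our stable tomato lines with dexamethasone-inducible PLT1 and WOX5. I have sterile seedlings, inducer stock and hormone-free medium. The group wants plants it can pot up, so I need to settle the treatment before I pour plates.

My instinct is to pour 10 µM dexamethasone plates, but that would give me masses of structures stuck at the globular stage. I would rather have a few embryos that finish developing. I'll soak alginate beads in 10 µM dexamethasone and rest one on top of each young leaf, keeping the agar free of inducer. Embryos that form cotyledons will move to plain medium. Conversion rates haven't been measured, so I'll include solvent-only beads and a few explants on dexamethasone agar, and judge each treatment by rooted plants per explant.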